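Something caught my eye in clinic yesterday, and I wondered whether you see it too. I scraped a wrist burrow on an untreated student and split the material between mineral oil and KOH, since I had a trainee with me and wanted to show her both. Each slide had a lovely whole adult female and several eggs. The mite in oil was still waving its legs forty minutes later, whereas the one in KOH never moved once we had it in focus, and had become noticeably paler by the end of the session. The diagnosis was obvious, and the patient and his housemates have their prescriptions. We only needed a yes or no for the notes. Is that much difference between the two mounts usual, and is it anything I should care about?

Yes, that difference is usual, and it changes nothing for a yes or no result. Mineral oil is inert, so mites can keep moving in it for hours. KOH kills them quickly and gradually clears them along with the surrounding keratin, which explains the pallor.

For your trainee, the choice comes down to this:

- Oil suits routine burrow scrapings because it holds material on the blade and preserves movement and faecal pellets, which KOH can dissolve.
- KOH at 10 to 20% is better for thick crusts, or when you also want to look for fungi.

Stillness in KOH says nothing about whether a mite was alive, so use oil if you ever want to look for survivors after treatment. If a cleared mite gets hard to see, close the condenser diaphragm a little.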